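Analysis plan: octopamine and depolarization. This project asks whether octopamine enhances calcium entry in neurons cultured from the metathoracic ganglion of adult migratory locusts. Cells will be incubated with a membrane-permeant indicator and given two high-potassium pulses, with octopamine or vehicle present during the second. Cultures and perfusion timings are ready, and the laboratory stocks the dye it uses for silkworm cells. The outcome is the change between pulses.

Treatment comparisons will wait until dye retention is confirmed. Several widely used AM ester indicators are rapidly sequestered and extruded by cultured locust neurons. Simply adopting the silkworm dye could shrink the second response and hide enhancement, even after baseline correction.

Our first choice is Cal-520 AM, applied at 8 µM in L15 with 10 mM HEPES (pH 7.3) for 90 minutes at 30 °C. Its support comes from larval antennal lobe cultures, so adult thoracic cells need their own full-length pilot.

To pass, cells must show diffuse staining, little fading in unilluminated fields, and strong, similar responses to 5 µM calcimycin given early or late in separate dishes. This ionophore tests the dye without relying on the cell's channels. Failure will lead to shorter sessions, altered loading or, finally, dye injection.

Every experiment will close with calcimycin. From background-subtracted traces, we will score each pulse as 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F), then compare changes between groups. Scores above 110% will be inspected for damage without automatic exclusion.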